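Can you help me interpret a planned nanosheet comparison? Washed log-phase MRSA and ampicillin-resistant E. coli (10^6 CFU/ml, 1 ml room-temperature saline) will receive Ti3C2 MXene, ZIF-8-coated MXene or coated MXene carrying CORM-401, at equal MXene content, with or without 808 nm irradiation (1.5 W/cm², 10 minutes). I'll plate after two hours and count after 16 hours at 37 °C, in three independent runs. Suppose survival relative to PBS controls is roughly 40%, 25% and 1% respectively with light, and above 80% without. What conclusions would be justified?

Colony counts can fall without killing if nanosheets gather several bacteria into one colony-forming clump, or if material carried onto the agar inhibits growth. The unirradiated samples contain the same materials, however, and retain more than 80% survival. These effects, together with dark toxicity, are therefore small. Irradiation could alter aggregation, but it would have to produce far greater clumping specifically in the loaded formulation to mimic 1% survival, which is unlikely.

The laser itself might also heat the suspension. Water absorbs weakly at 808 nm, so 1 ml of saline starting at room temperature should warm by only a few degrees, as a rough estimate, and remain well below lethal temperatures. Irradiated PBS controls would confirm this. MXene absorbs strongly at this wavelength, making material-dependent heating the likely basis of the light effect.

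The more substantial limit concerns why the loaded sheets perform best. Heat-promoted CO release is plausible, but CORM-401 also supplies manganese and a dithiocarbamate ligand, and loading may change zinc release from ZIF-8 or the temperature reached. Equal MXene content makes heating broadly comparable, although a few degrees can matter near the lethal threshold. These possibilities affect the mechanistic explanation while leaving the comparison between formulations intact.

The results would justify concluding that all three materials have light-dependent antibacterial activity against both tested strains, with little activity in the dark over this exposure. The reductions are about 0.4, 0.6 and 2 logs, respectively. The CORM-401 formulation is clearly best, leaving 25-fold fewer survivors than coated MXene, whereas the smaller benefit of coating alone depends on the spread between runs. Its 99% reduction still leaves about 10^4 CFU/ml and falls short of the conventional three-log bactericidal benchmark. The pattern is consistent with combined photothermal and CO action, but assigning the extra killing specifically to CO would require temperature traces, a release measurement and a CO-depleted CORM or scavenger control.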